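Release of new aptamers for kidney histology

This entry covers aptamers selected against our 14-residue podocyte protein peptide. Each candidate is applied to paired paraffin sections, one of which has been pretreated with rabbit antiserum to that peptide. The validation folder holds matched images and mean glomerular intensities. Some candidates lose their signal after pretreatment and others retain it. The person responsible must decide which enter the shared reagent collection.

Record candidates that retain their signal as "specificity unresolved". Even a polyclonal serum may cover only part of this peptide, because seven or eight residues can form an epitope and some stretches provoke few antibodies. Using more serum will not fill such a gap.

1. Coat protein A beads with antibodies from the serum used on the slides, then wash. Another serum might cover different residues.
2. Treat half with 3 µM peptide for one hour and half with buffer. Wash three times, so that aptamers will encounter only peptide already bound by antibody. Prepare pre-immune beads too, to detect peptide that merely sticks.
3. Add each candidate to both halves in separate tubes, at 1 µM for one hour. Include one that was blocked on sections, since it should find its site occupied.
4. After three washes, elute with 0.15 M NaOH. Add equimolar HCl so that the alkali does not disturb amplification.
5. Run replicate real-time PCR with a standard curve. Calculate enrichment as copies with peptide divided by copies without. A raised ratio, with the blocked control near background, supports a separate epitope. There is no established cutoff.
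6. Pre-incubate 250 nM candidate with a 50-fold molar excess of recombinant target, and stain with the whole mixture. The signal should drop. This step is essential because beads cannot show what is bound in kidney. An unrelated aptamer should keep its signal, which controls for general DNA binding.
7. Perform an aptamer pull-down from kidney homogenate and an antibody blot, to confirm recognition of the endogenous protein.
8. Release candidates whose results agree, noting that binding is consistent with an epitope the serum leaves free. Failure with sound controls makes off-target binding more likely.

Evidence for this procedure is limited, and how often sera leave gaps is unknown, so test each serum. It neither maps epitopes nor excludes additional targets. Use knockout sections when obtainable.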